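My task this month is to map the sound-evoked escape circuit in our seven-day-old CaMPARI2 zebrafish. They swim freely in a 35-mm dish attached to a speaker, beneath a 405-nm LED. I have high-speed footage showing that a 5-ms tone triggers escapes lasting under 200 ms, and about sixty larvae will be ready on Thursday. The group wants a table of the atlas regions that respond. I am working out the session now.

The natural move is to light the dish the moment the escape finishes, but that probably catches CaMPARI2 before it is most convertible. Starting at 250 ms risks a dim, inconsistent hindbrain map, whereas 500-750 ms should serve me better.

My default will therefore be light from 750 to 1,000 ms after each tone. One hundred tones spaced by 45 s will take 75 minutes and deliver 25 s of light. I will meter the LED, aiming for about 1.1 W/cm². Controls will hear the same tones but be lit during the 250 ms before each, and I will compare escape rates on video.

Other groups have had mixed outcomes, so Thursday becomes a test of the wait itself. I can put ten larvae each at 250, 500, 750 and 1,000 ms, plus ten controls. After registration, I will calculate log2(R / median control R), where R is regional red over green. Strong, repeatable enrichment in auditory and reticulospinal regions, listed beforehand, will decide the onset.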